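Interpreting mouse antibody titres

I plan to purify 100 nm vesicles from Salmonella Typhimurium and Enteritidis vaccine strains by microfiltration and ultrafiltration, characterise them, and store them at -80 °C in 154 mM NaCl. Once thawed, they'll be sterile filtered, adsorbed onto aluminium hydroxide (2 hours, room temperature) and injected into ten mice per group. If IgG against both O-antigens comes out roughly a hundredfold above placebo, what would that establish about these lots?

You characterise the vesicles before freezing but inject them after thawing, filtration and adsorption, so it is worth asking whether they remain the same material. Saline concentrates as it freezes and could cause some aggregation, with the aggregates then lost on the filter. However, outer membrane vesicles are generally robust to a single thaw, and O-antigen stays anchored in the membrane even if some rupture. Damage would have to remove most of the dose to abolish the response, and that would give you low titres rather than a false hundredfold rise. Measuring size and O-antigen content after filtration would confirm the dose delivered.

The placebo also lacks the vesicles' proteins, lipid A and core sugars, so antibodies to those would not cancel in the comparison. The two O-antigens share backbone epitopes as well, which matters if you inject the lots together. To mislead you, cross-reactive antibody would have to supply nearly all the signal against one antigen. With purified O-antigen coatings that is unlikely, because the distinguishing O:4 and O:9 determinants are strongly immunodominant. Single-lot groups or competition with soluble O-antigen would quantify the shared part.

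Finally, placebo sera will probably sit at the assay floor, so the exact ratio depends on the value you assign them. That could move it severalfold, but would not erase the response. It does mean that similar ratios in two different ELISAs needn't indicate equal potency.

I would take the result as showing that both lots, as stored, thawed, filtered and formulated, are strongly immunogenic in mice and induce IgG against their O-antigens at that dose and schedule. Your plan supports that conclusion as it stands. It would not by itself establish unchanged vesicle structure, shelf life beyond the interval tested or protection, and serum bactericidal activity would be the natural next test of function.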